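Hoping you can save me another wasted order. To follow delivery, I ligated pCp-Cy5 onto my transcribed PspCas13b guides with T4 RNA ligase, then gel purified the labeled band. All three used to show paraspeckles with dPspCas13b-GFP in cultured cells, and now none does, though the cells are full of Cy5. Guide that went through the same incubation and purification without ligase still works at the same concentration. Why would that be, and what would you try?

Most likely the label is obstructing loading. PspCas13b guides have their direct repeat at the 3′ end, exactly where pCp-Cy5 attaches. Your control clears the handling, and Cy5 in cells doesn't demonstrate a working complex.

- For tracking delivery, I'd use unlabeled guide with about 10% labeled guide as a tracer, which needs no new order.
- If the working guide must fluoresce, label the 5′ spacer end. Dephosphorylate it, use T4 polynucleotide kinase with ATPγS, and couple Cy5 maleimide, or order one 5′ labeled guide to test first.
- To confirm the cause, compare labeled and mock-treated guides in a native gel shift with purified protein, if available. If both bind and the cellular Cy5 is punctate, suspect endosomal trapping and try electroporation.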